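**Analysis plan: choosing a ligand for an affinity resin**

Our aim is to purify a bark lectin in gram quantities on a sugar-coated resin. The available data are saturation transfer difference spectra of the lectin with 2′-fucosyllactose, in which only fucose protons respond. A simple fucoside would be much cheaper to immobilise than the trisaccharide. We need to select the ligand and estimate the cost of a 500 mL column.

Costing will wait until we know that fucose binds unaided. The adjoining galactose could make essential contacts while showing no signal, even at its linkage proton, and a fucose resin might then capture little lectin.

We will record matched spectra of 2′-fucosyllactose, its isomer 3-fucosyllactose and methyl α-L-fucoside, each at 2 mM with 40 µM lectin. If the fucoside binds, we will pilot the cheaper resin, bearing in mind that its affinity may be lower. If only the parent binds, we will retain the galactose and its linkage. If both trisaccharides bind but the fucoside does not, we will also budget for a larger ligand.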